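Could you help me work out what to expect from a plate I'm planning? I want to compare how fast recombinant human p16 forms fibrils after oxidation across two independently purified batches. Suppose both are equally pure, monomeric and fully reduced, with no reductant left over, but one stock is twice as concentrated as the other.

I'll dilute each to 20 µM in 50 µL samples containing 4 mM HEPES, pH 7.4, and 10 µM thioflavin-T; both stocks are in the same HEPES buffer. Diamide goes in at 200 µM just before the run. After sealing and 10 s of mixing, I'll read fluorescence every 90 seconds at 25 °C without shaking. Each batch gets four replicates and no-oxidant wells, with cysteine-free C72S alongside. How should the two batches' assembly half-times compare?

I'm starting with what the dye needs in order to report faithfully. Thioflavin-T assays were developed on conventional amyloids, and they assume cross-β binding grooves, a consistent brightness per unit of fibril, and little interaction with the precursor. Reduced p16 is a folded, helical protein that should give little signal, while oxidation at its single cysteine allows disulfide dimers to form and convert to amyloid. So I expect it to meet those requirements well enough.

Could the dye change the rate? At one dye molecule per two proteins in low salt, it might shift the half-time somewhat. To separate the batches, though, it would have to act differently on them, and both have the same protein, dye concentration and buffer.

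I also wonder whether the stronger stock could bring anything with it. Seeds or residual reductant would matter, but both are excluded here, and adding half the volume of an identically buffered stock changes nothing in the final well. Each receives the same tenfold excess of diamide.

I therefore expect matching half-times, with a ratio near one within well-to-well scatter. The twofold stock difference disappears on dilution to 20 µM, and the no-oxidant and C72S wells should stay near baseline.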